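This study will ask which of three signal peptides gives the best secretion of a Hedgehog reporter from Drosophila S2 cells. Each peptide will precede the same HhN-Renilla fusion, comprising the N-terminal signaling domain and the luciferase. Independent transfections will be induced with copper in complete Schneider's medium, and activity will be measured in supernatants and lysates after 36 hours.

Cholesterol supplementation is needed when S2 cells overexpress full-length Hedgehog fusions, whose self-cleavage is limited in ordinary medium. All three constructs here encode HhN, which bypasses that reaction and is secreted no better with added cholesterol. There is also no full-length precursor to correct for in the lysates. We will therefore keep the standard medium, subtract background, and calculate R = medium activity/lysate activity for each culture. We will compare log R across constructs, with transfections as replicates, and advance the peptide with the highest mean.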